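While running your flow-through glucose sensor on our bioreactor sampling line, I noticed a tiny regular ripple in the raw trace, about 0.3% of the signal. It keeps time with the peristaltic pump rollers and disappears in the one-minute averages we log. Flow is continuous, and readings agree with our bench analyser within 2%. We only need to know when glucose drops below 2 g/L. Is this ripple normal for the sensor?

Yes, that's normal. Each roller briefly changes the flow, which alters how quickly glucose reaches the sensor membrane and produces a small ripple in step with the pump.

At 2 g/L, a 0.3% ripple amounts to about 0.006 g/L, well below your 2% agreement with the bench analyser, so there is nothing to fix. Keep using the one-minute averages for your threshold, and carry on with your usual bench checks. If you add an alarm, requiring two or three consecutive low readings will stop a passing bubble from triggering it.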